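Staining intact cells is meant to reveal which nanobodies, small antibody fragments, recognise a receptor's outer face. Yet some that bind the purified receptor stain cells only when a particular drug is added. Possibly drug lingers from purification, or the receptor takes another shape in detergent. Either way, an apparent property of two molecules turns out to depend on their preparation.

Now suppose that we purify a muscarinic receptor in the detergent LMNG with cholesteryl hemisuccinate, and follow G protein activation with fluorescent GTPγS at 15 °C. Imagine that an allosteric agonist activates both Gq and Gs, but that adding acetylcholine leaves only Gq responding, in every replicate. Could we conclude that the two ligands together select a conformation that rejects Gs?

We would be describing a protein's choice of partners after removing it from its usual surroundings. Surroundings supply contacts and support shape, so a real interaction can fade without them.

As with the nanobodies, we have an extracted receptor whose partnership seems to hinge on a ligand. The match is imperfect: there, binding goes missing on cells and the remedy is to add drug, whereas here we have taken away the membrane. Our risk is overstating selectivity and dismissing a real partner.

Detergent can cost a receptor one G protein response, under one ligand condition, while sparing the rest. This happens with a truncated glutamate receptor, mGlu5, for reasons still unproven, and for our receptor it is a suspicion that replicates cannot settle. So repeat the comparison in lipid, using the same preparation in 12% bicelles, small bilayer discs, of DMPC:CHAPSO at 2.8:1. Test both G proteins with no ligand, each alone and both together. If Gs returns, report that its loss depends on the environment. Argue for ligand-directed selectivity only if the loss persists in lipid and in cells.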